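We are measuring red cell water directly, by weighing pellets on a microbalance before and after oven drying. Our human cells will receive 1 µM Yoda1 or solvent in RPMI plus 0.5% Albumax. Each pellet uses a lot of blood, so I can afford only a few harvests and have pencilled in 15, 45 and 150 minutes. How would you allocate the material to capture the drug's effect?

Move two harvests to 6 and 24 hours, keeping one near 3 hours. Water loss in this medium becomes measurable only around hour six, so your original pellets would probably all resemble solvent controls. Treat that timing as provisional, since supporting data are few, and pilot one donor first.

Reserve cells for a positive control in saline containing 2 mM calcium, where 1 µM Yoda1 dehydrates them within half an hour. Pair every harvest with solvent-treated cells from that donor, and compare (wet mass − dry mass)/dry mass after correcting for trapped medium.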